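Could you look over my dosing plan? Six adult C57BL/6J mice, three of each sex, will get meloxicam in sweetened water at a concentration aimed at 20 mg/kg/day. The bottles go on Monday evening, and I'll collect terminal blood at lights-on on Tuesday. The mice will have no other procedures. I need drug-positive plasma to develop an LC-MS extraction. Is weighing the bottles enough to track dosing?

Yes, it is. Meloxicam water causes trouble when it is used for days of analgesia: levels slip beneath the estimated therapeutic range late in the light period, and five days of it inflames the gut and makes some mice, particularly females, very sick. Your animals drink for one night, have no pain to treat and are bled in the morning, when drug is plentiful.

1. Measure their usual intake of the sweetened water.
2. Multiply the target dose by body weight and divide by daily intake. A 0.025 kg mouse drinking 5 mL a day needs 0.1 mg/mL.
3. Weigh the bottles on Monday and Tuesday, subtracting the loss from a bottle on an empty cage.
4. Make your routine welfare checks, collect blood under terminal anesthesia, then separate and freeze the plasma.
5. Obtain untreated plasma for blanks and spiked standards.

Concentrations will differ between mice, so pool the plasma if you want identical aliquots for comparing extractions. Go ahead on Monday as planned.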